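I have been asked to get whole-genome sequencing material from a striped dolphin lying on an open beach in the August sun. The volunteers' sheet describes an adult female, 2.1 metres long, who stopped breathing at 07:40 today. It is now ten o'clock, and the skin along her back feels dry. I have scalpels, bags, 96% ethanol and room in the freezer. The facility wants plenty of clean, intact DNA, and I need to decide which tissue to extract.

When would I distrust skin? I would do so on a mummified animal, where long exposure has probably broken up the DNA at the surface even though plenty can still be extracted. Deep muscle, frozen without ethanol, can then provide longer fragments.

But this dolphin was breathing less than three hours ago. She is at stage 1, just dead, and a morning's surface drying is not mummification. Her skin should give intact DNA along with its usual advantages in yield and purity, so I will use it.

I will cut clean pieces of skin and put them in 96% ethanol, although freezing would also work. I will bag and freeze some muscle too, since collecting both is routine. Back at the bench, I will digest the skin overnight and extract it as usual.

Tissue rankings are not consistent between labs, so I will do my normal gel check, then compare integrity, amount and purity with the facility's specifications. If all three pass, the skin extract goes out.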